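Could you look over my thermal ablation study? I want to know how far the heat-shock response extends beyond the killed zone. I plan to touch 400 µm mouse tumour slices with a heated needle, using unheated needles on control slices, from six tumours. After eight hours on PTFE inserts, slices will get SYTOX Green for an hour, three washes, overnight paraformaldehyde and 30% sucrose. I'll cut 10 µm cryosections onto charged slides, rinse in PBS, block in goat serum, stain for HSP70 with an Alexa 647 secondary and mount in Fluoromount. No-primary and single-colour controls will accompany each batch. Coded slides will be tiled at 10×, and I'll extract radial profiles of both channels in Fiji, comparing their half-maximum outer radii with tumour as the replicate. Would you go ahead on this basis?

Your measurement is the gap between two edges, so I am thinking about what sets each one. The far-red edge should follow HSP70 protein. Eight hours is reasonable for induction, and unheated needles reveal expression caused by slicing, puncture and culture. Coagulated tissue can autofluoresce or bind secondary antibody, but your staining controls address that. Imaging at 10× should be adequate for a rim several cells wide.

The green edge marks wherever SYTOX sits on nucleic acid at the time of imaging. It identifies dead cells only while living membranes exclude it. The dye binds noncovalently, and paraformaldehyde does not reliably anchor it. Overnight fixation, freezing and sectioning then make the DNA of previously living cells accessible, while sucrose, antibody incubations and aqueous mounting allow time for dye to dissociate and rebind nearby. Three washes remove free dye, but leave a large bound reservoir in the killed core. Tight binding may slow its movement, though I would not rely on that through this much processing.

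Dye spreading outwards would enlarge the apparent killed zone and shrink or erase the HSP70 rim. Dye loss could instead pull the edge inwards. Using the half-maximum compensates for uniform dimming, but not for a change in profile shape. Even if no cells had died just outside the core, I could therefore see green nuclei there, overlapping with HSP70 and suggesting that responding cells had subsequently died. The controls would probably miss this, because unheated slices lack a comparable reservoir and SYTOX-only sections undergo the same redistribution.

I am fairly confident that this puts the measured distance at real risk, although I cannot predict the size of the error. I would go ahead after one change, replacing SYTOX with a green, fixable, amine-reactive dead-cell dye, applied in protein-free buffer for long enough to penetrate the slice and washed out before fixation. Its covalent attachment should preserve the boundary that existed while the slice was alive.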